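Many false negatives arise because a test quietly requires more than the thing it is named for. Toxicologists detect kidney cell injury by a protein, KIM-1, released into the fluid leaving a culture chip. Some compounds kill cells without raising it, possibly by impeding its release, even while a positive control works well.

Mycologists detect cell fusion by the colonies that fused cells produce. Some mutants fuse normally under the microscope but give few colonies, probably because growth fails afterwards. In each field, an unstated condition stands between the event and its signal.

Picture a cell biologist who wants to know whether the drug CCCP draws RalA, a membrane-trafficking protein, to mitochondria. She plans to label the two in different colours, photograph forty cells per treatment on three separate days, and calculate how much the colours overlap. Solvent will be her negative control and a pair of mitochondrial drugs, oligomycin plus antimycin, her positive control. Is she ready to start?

Her unstated condition, the counterpart of release or growth, is that the arriving protein must occupy the same spots in the picture as its destination. And like the toxicologist's control, hers validates only its own kind of response. As it happens, Ral tends to wrap around mitochondria after oligomycin plus antimycin, but to collect in dots beside them after CCCP. She could get a convincing control and a flat test result, and mistakenly announce that CCCP recruits nothing.

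Since overlap can miss protein that gathers next door, she needs one preliminary step: plotting each colour's brightness along lines drawn across mitochondria, under every treatment. If the peaks coincide, overlap will do. If they lie side by side, she should score all treatments by proximity, which credits colours sharing a small window, and fix that window's size on pilot images before collecting the real data.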